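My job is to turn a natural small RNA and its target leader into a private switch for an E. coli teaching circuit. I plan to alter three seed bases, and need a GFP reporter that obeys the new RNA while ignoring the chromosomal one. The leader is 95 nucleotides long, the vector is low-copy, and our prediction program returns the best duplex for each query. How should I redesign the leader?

I'm changing a part without having listed everything it does. If it has two jobs, I'll knock out both and explain the damage by the one I know. Replacing all the aromatic residues in TDP43's disordered segments does this: it stops droplet formation, but also removes tryptophans that separately support splicing, making droplets seem essential.

My seed could have a second landing place that this program would never display. If I refit only the best site, the new RNA may repress poorly while the chromosomal RNA keeps some control. I'd discard a workable switch, or decide that it never worked by pairing. The sequence and the assay will have to tell me whether that applies.

The same seed bases can pair at two sites in one message, so I need to find every match before ordering. I'll search the leader and early coding region against the surrounding 10–15 bases, allow wobble pairs, mask the best hit and rerun. If a second appears, I'll compensate each alone and both together, sparing the Shine-Dalgarno core, start codon and local folding. In a strain lacking the native RNA, I'll test each with empty vector and both RNAs, and keep the leader that answers only to the new one.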